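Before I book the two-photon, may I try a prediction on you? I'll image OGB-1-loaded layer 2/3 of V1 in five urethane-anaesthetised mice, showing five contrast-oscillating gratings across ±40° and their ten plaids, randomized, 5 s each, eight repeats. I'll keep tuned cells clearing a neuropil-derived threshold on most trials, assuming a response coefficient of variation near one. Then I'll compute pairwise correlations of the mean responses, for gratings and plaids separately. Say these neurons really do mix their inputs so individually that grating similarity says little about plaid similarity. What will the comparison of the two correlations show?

Let's draw one point per cell pair, with grating correlation on the horizontal axis and plaid correlation on the vertical. First we ask what appears if individual mixing is absent and each plaid response is simply the sum of its components. Because we use all ten pairings of five gratings, the two correlations would be identical without noise, and the points would lie on the diagonal.

Could trial variability destroy that line? With a coefficient of variation near one and eight repeats, each mean has an error of about 35%. For tuned cells, we might assume responses vary across gratings by roughly 80% of their mean, and across summed plaids by roughly 50%. That makes about three quarters of the grating variance and 60% of the plaid variance real signal. Correlations over so few stimuli will scatter, but both axes still inherit the same underlying tuning. As a rough estimate, we would retain an R² of 0.3–0.5. To erase the relationship, tuning differences would have to be no bigger than the error, which is unlikely for most of our selected cells.

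What else does OGB-1 fluorescence report? Alongside spike-driven calcium in the soma, it picks up surrounding neuropil, including shared fluctuations under urethane. These tend to make cells look alike in both stimulus sets, adding a positive relationship. Our threshold limits that contribution, so it is unlikely to either manufacture or conceal a strong dissociation.

If the neurons mix inputs as individually as you suppose, we should see a broad cloud with a flat or weakly positive slope and an R² of roughly 0.1 or less. Pairs that agree on gratings will often disagree on plaids, and vice versa. We should plot that beside a summation model given our measured trial noise, which should retain a clearly stronger diagonal trend.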